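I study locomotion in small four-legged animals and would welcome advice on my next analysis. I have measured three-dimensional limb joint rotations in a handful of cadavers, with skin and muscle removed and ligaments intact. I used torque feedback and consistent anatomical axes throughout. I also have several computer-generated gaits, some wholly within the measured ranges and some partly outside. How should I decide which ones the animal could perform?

Make living bone poses your standard wherever you can get them, ideally through biplanar X-ray video of complete strides. Even your careful protocol gives no ceiling on movement in life. Routine walking may run a couple of tens of degrees beyond cadaver limits, although that estimate rests on little evidence and needs checking in your species. Nor is a gait realistic just because it fits, since animals may use a small, off-centre part of their range.

For each disputed pose, work through this plan.

1. Record every specimen's nearby limit, including all three rotations.

2. Check how densely and how forcefully you sampled that region.

3. Find the smallest angle to any sampled pose, using arccos((trace(AᵀB) − 1)/2), where A and B are the two rotation matrices.

4. Calculate the same distance for each cadaver's poses against the pooled remainder. This gives a scale for individual differences, but cannot expose shared undersampling.

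5. Repeat the simulations with expanded limits and present both versions.

Describe gaits whose excess resembles specimen variation as unconfirmed but not excluded. Reserve rejection for intersecting bones, separated joints or implausibly large excesses.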